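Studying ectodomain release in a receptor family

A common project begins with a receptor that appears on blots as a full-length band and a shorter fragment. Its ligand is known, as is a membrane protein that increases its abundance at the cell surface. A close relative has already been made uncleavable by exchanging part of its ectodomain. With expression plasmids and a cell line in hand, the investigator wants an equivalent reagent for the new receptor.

Begin by finding where the new receptor is cut, because a relative's design may miss the site and damage something else. Frazzled fibronectin type III domains make Drosophila Robo1 uncleavable. In Robo3, they leave cleavage unchanged and eliminate detectable binding to RPTP69d, a partner that promotes surface presentation. Weak signaling from such a construct could be mistaken for a need for shedding.

First, tag the two ends differently and blot both lysate and medium. Size deglycosylated fragments against truncation standards, or identify the new terminus by mass spectrometry. Use inhibitors and knockdown to ask whether the relative's protease is involved.

Second, make several small deletions or length-preserving substitutions around the cut, keeping native domains wherever possible. Even small changes near the membrane can disturb partner contacts.

Third, express the candidates at levels similar to wild type. From the cytoplasmic tag, calculate cleaved fraction = fragment/(fragment + full-length). Require a clear decrease, accompanied by less ectodomain in the medium.

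Fourth, test co-immunoprecipitation with both ligand and partner. For Robo3, these are Slit and RPTP69d, and the Frazzled chimera provides a negative control for RPTP69d binding.

Fifth, divide surface-biotinylated receptor by input, with and without coexpressed partner. The partner should raise this ratio as it does for wild type. Simply seeing receptor at the surface would miss a loss of regulation.

Finally, take only candidates that pass every check into animals, and measure cleavage again in the relevant tissue. If resistance always comes with lost binding, the phenotype cannot be assigned to shedding alone.

The Robo3 evidence is limited to one chimera in cultured cells, and swaps with other boundaries might work. This procedure is a proposal, so each construct must be validated by the checks above.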